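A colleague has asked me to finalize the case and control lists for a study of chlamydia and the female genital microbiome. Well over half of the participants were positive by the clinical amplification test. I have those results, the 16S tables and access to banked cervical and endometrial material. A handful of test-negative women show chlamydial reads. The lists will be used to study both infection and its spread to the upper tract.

Ordinarily I would trust the more sensitive assay and call the reads contamination, but that confuses detecting organisms in a tube with finding infection in a woman. Sampling can fail, and with this much infection around, most of that handful could be real cases.

I will compare their frequency with p(1−Se)/[p(1−Se)+(1−p)Sp], using our prevalence p, specificity Sp and several clinical sensitivities Se. At 60% prevalence and 95% sensitivity, a highly specific test leaves about 7% of negatives infected.

Once I have screened every library with a database that covers chlamydia, I need independent evidence. That means new extractions from the banked material and targeted qPCR in replicate. Support for this approach is still slim, so I want clean blanks and clearly less positivity in women whom both methods called negative.

Whoever confirms becomes a case, with her old label preserved for a sensitivity analysis. Unresolved endometrial status excludes her only from the spread comparison. Missing reads will never cancel a positive diagnostic. Last, I will see whether read abundance roughly follows qPCR burden.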